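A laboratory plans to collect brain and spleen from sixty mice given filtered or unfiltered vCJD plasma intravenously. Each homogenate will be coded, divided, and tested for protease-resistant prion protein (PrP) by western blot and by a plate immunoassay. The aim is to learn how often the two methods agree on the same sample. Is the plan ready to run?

Both methods recognise one form of a target that has several. Such tests undercount when a negative is taken to exclude every form, much as an antibody can miss a protein that remains present after its sugars are enzymatically removed. After exposure to plasma especially, mice can have PrP deposits confined to the spinal cord, or transmissible disease without detectable abnormal PrP. Brain and spleen results can therefore exaggerate a filter's protection.

That error, however, requires an inference from the sample to the animal's infection status, and this laboratory is making none. Atypical cases may well occur, but nothing in a mouse's cord can change whether two tests agree on its brain homogenate. The plan is ready. Run the paired assays as proposed, and tabulate agreement separately for blot-positive and blot-negative samples of each tissue.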